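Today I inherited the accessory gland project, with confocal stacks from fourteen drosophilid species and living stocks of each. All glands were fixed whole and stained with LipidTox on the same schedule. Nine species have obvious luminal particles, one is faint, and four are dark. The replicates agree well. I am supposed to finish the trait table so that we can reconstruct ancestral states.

What do those five weak or dark species actually tell me? Either the particles are missing or the dye never got to them. A shared schedule does not make different species' gland walls equally permeable. Replicates would repeat any barrier, and the nine positives only vouch for the reagents and microscope. Even bright epithelial droplets would not prove that dye got through. I will mark nine as present and five as unknown, since premature zeros could create losses that never happened.

For those five, I will collect mature virgin males and view the lumens by bright-field and differential interference contrast (DIC), including some living glands. Crowded globules where the stacks are dark would hint at exclusion, but appearance cannot tell me that they are lipid.

Most of my effort belongs in opening the glands. I will fix them for 20 minutes in 4% paraformaldehyde, pierce the epithelium, and give them an hour in LipidTox diluted 1:50 in PBS. An emptied gland would also look dark, so I must see retained contents in transmitted light and image close to the tear. I will pierce a positive species in the same session to check that particles withstand the handling. Detergents and solvents are out because they can extract lipid.

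Next I will repeat this with LysoTracker Deep Red, at 1:100 for an hour. It labels these particles without being lipid-specific, so its job is to catch a failure of the first dye.

Particles that stain for neutral lipid mean present. Exposed contents negative with both dyes, with nothing similar by DIC, mean absent. Any disagreement stays unknown. I will tabulate the intact, opened, DIC and second-dye findings for all five, describing other material separately. Absent will mean no detectable neutral lipid structures, leaving polar or dispersed lipid possible. The evidence is too thin to predict how many calls will change, so each species gets tested.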